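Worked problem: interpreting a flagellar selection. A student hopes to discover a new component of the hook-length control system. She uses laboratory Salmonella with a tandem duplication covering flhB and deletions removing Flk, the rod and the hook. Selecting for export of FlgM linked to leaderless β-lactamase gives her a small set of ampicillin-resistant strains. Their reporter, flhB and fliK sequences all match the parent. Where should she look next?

Blocking the commonest answer to a selection promotes every rare answer, including irrelevant ones. Here the duplication hides recessive flhB alleles, and about half of what remains may carry prl mutations in secY. These allow Sec to export proteins lacking signal peptides, so a normal reporter sequence is no assurance of flagellar export.

Her decisive experiment is to knock out fliP in each strain. Continued growth on ampicillin sends her to secY. Loss of growth establishes a flagellar route, but it need not indicate a new regulator. She should next sequence the pore genes of the original strain, starting with fliQ and continuing with fliP and fliR.

A partly disabled pore appears to hold FliK in transit long enough for it to act on FlhB, even with no rod or hook. Such a mutant should become sensitive when fliK is deleted or, separately, when flk is restored. Most also give reduced ampicillin resistance with the early reporters FlgE-Bla and FliK-Bla in a rodless background, although some do not. The slow-transit explanation remains an inference, and the class proportions rest on limited evidence, so she should tally her own.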